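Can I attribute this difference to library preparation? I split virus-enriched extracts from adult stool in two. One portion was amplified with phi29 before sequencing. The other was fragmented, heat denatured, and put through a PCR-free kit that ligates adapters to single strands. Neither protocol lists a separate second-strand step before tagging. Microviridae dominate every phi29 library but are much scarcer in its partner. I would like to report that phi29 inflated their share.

Your second library receives its adapters by single-strand ligation, without preamplification. That makes it a suitable comparator, and your interpretation is reasonable.

The comparison would be inconclusive if you had used tagged random reverse transcription followed directly by PCR. That workflow can recover as large a Microviridae share as phi29, possibly because reverse transcriptase copies single-stranded DNA and leftover primer adds the second tag. Reports vary between laboratories, so anyone using it should check with controls. Your protocol has neither that copying step nor that carryover. It also accepts single strands, which standard unamplified libraries underrepresent.

Go ahead with the ordinary paired analysis.

1. Apply the same quality filters to both sets of reads, trimming as each kit requires.
2. Map everything to one reference combining your assemblies with a gut virus catalog, so that differences in assembly success do not masquerade as differences in abundance.
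3. Summarize by family and genome type. For each library, divide Microviridae reads by total viral reads.
4. Subtract the unamplified share from the phi29 share within each donor. Keep the pairs visible, because people can differ greatly.
5. Repeat the summary without Microviridae and Caudoviricetes to see whether rarer groups also shifted. Draw no conclusions about RNA viruses from these DNA libraries.
6. Check recovery as you would for any kit, using known single- and double-stranded spike-ins or quantitative PCR on the original extract.

You can report that phi29 raised the Microviridae read share relative to an unamplified preparation compatible with single-stranded DNA. Describe this as a result for the enriched extracts, since both portions went through the same particle isolation and extraction.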